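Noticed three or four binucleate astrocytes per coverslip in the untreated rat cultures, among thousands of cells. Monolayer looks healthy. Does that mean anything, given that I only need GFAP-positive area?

No, that is normal and won't affect your GFAP-positive area. A few binucleate cells are expected in healthy primary astrocyte cultures, usually because a cell divided its nucleus without completing cytokinesis. Some may simply be two overlapping cells, since boundaries are hard to see in a monolayer.

Leave them in the analysis and measure as planned, with the same exposure and thresholding method across groups. Even if you normalize area to nuclear count, three or four extra nuclei among thousands are negligible. They would only deserve a second look if they became clearly more common with a treatment.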